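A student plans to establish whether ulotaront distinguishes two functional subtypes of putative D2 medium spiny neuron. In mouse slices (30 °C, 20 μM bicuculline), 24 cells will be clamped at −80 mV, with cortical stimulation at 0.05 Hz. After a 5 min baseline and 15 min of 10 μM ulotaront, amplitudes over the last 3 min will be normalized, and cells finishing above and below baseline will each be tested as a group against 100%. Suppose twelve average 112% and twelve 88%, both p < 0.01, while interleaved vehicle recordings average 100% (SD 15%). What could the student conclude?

The two groups are defined by the same measurement that is then tested. Cells chosen for finishing above 100% must average above 100%, and the reverse holds for those below. The question is whether ordinary fluctuation and drift, sorted this way, could produce a separation as large as the one supposed.

The vehicle recordings supply the scale. For a roughly normal distribution centred on 100% with an SD of 15%, each half has a mean about 0.8 SD from the centre, or 12 percentage points. Splitting untreated cells would therefore give about equal numbers averaging 112% and 88%. The SD within each half would be about 9 points, so twelve cells would have a standard error near 2.6 and a t value near 4.6, comfortably passing p < 0.01. Sorting alone thus reproduces the group sizes, both means and both significant tests.

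Real opposing responses could cancel in the overall average, but they should then make the treated cells more dispersed than the vehicle cells. These subgroup means give no sign of that extra spread.

The student could conclude only that ulotaront produced no evident net change, with all 24 cells averaging 100%, and that these results provide no evidence for two subtypes. The appropriate analysis compares the unsplit drug and vehicle groups in both mean and variance. Establishing subtypes would require a classification independent of the tested response, such as a marker or intrinsic property chosen beforehand, or a response direction that reproduces in the same cell after washout and a fresh baseline.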